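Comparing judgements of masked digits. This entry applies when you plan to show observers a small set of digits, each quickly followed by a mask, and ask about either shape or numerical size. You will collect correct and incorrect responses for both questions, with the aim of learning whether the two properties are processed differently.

1. Run both judgements and present/absent detection across about seven intervals. Averages conceal unequally masked digits, and the judgement grouping the hard ones typically wins.
2. Fit accuracy as s+(1−s)g, with a visibility curve s per digit and guessing g per task. Guessing on unseen trials is the probable cause, although shape may also demand less information.
3. Refit with visibility per task, to test the competing account.
4. If the digit model's AICc is over 10 lower, conclude that the gap need not reflect processing. Otherwise, report it without an explanation.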